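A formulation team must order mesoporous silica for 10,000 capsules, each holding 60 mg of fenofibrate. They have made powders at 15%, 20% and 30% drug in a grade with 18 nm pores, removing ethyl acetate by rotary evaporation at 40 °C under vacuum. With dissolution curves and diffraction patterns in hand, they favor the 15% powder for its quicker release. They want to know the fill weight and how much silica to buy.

**1. Do these curves establish the loading on which to base the order?**

They do not, because every powder was evaporated cool. That can leave crystals and markedly slow the release, probably because the drug comes out of solution before entering the pores. The team should raise the evaporation temperature before accepting a dilute powder.

**2. How should they remake the 30% powder?**

They should dissolve 2.4 g of fenofibrate in 100 mL of ethyl acetate and add 5.6 g of silica. The flask turns at about 50 rpm, with the system vented and the solvent boiling at 77 °C. Vacuum would cool the liquid, so it waits until none is visible. Drying below 10 mbar for 30 minutes follows, with a residual solvent check.

**3. What should they order?**

Fill weight is dose divided by drug fraction. At 15%, that means 400 mg per capsule and 3.4 kg of silica overall. At 30%, it means 200 mg and 1.4 kg. The evidence is limited to laboratory batches of one silica, so they should confirm non-sink dissolution, calorimetry and diffraction on fresh and stored powder before placing the smaller order.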